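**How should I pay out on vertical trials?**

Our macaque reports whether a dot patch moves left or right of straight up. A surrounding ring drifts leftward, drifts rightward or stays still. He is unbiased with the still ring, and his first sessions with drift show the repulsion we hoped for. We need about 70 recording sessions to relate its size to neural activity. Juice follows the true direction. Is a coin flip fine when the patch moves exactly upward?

**Best answer:** A coin flip won't protect your measurement. On nearby directions, repulsion produces mostly one-sided errors, so he earns more by adopting a compensating criterion for each ring. The measured illusion can shrink substantially within a few dozen sessions. Always or never paying for vertical leaves the same incentive.

Score him against his estimated percept instead. Keep the rings interleaved and jointly fit

Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c),

where x is direction, Φ the cumulative normal, λ the lapse rate, S_c sensory noise, D a common decision bias, and P_c the ring's perceptual shift, fixed at zero when it is still.

Use Gaussian priors from earlier sessions for P_c, a zero-centered Gaussian for D, and gamma priors for S_c. Allow for daily variation, but avoid flat priors, which make boundaries swing. Begin at the prior means and, once every condition has appeared, update after each trial. Pay rightward choices above P_c's posterior mean and leftward choices below. Excluding D keeps side habits costly.

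Switch soon, because compensation already learned will pass for perception. Animal evidence is thin, so first check that you recover known biases from simulated learners.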